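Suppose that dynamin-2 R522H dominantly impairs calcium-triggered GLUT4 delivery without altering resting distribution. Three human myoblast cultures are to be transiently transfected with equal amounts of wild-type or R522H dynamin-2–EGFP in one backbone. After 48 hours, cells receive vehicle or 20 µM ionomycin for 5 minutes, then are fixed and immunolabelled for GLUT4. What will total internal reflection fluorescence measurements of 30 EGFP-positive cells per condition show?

The obvious expectation is that the two constructs will look alike after vehicle and differ after ionomycin. Total internal reflection illuminates roughly the first 100 to 200 nm above the coverslip, so GLUT4 brought to the basal membrane by a calcium rise should brighten wild-type cells, while R522H cells should brighten less.

What could undo this is that the myoblasts still make their own normal dynamin-2, and transient transfection gives each cell a different dose of the mutant. For that to hide the defect, the native protein would have to compensate in most of the cells measured. However, the mutation is dominant, so it acts with normal protein present, and dynamin works as an oligomer into which mutant subunits can assemble. Only EGFP-positive cells are scored, so untransfected neighbours cannot dilute the result, and 48 hours is ample time for expression. The matched wild-type construct accounts for the tag and for extra dynamin. Variable expression should widen the scatter without erasing the difference.

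The expectation therefore holds. With the three cultures treated as the replicates, near-membrane GLUT4 intensity per unit footprint area should be similar for both constructs at rest. Ionomycin should raise it in wild-type cells and produce a smaller rise, or little rise at all, in cells expressing R522H.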